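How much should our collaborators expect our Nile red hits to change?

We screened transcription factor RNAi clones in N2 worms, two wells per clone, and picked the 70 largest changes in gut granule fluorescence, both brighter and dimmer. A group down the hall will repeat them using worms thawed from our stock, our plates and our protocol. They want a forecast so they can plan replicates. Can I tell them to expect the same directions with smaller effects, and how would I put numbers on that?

Each value in a screen like yours is the clone's true effect plus noise from the well, the staining and the worms sampled. Picking the largest values favors clones whose noise happened to point the same way as their effect. On repetition, they tend to move toward zero.

That forecast would be incomplete if the hits came from an RNAi-enhanced strain such as eri-1 and were going into wild type. Knockdown would then differ in depth and tissue reach, and you would allow for a few substantial reversals. But you screened in N2, and your neighbors are using the same stock and protocol. So yes, predict the same directions and smaller sizes.

1. Convert every well in the full screen to log2(signal/empty-vector signal on its plate), and average the two wells for each clone.
2. Estimate the noise variance of those averages. With duplicates, this is the mean squared difference between paired wells, divided by four.
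3. Calculate reliability as R = 1 − (noise variance/variance of all clone averages). Use the whole library, including clones that were not hits.
4. Forecast each hit as m + R × (observed effect − m), where m is the library mean. This is approximate. It can shrink very strong real hits too much, and it understates noise if the duplicates shared a day or a culture.
5. Have your collaborators choose replicate numbers to detect the smallest forecast effect they care about, using their own day-to-day variability.
6. Ask them to run independent cultures on stage-matched animals, with empty vector as the reference and pgp-2 as a control that should lower staining.
7. Confirm clones that differ from control in the predicted direction after correction for multiple testing, and publish the repeat estimates.

A marginal hit that comes back just across zero is ordinary sampling scatter. List it as unconfirmed and move on.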